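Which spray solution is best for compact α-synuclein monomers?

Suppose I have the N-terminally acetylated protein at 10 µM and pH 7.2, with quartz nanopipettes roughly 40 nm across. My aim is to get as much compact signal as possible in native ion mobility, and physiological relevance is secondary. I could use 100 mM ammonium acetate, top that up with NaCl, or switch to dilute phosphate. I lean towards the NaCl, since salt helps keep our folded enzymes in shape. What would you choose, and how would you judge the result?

I would choose 20 mM ammonium acetate with no NaCl. Experience with folded enzymes is misleading for a disordered chain whose ends carry opposite charges. Here, adding NaCl can wipe out nearly all the compact signal and leave more highly charged, extended ions.

It is tempting to blame sodium adducts, but they do not set that direction. The chain expands in solution, most likely because salt weakens the pull between its ends. Even ammonium acetate can raise the collision cross section (CCS), and dropping from 100 to 20 mM should take about a tenth off your mean. You will still see some extended ions.

Here is how I would proceed.

First, buffer-exchange into the 20 mM solution and check that the pH is 7.2. Make a second aliquot in 100 mM ammonium acetate at the same pH and protein concentration.

Second, spray both from matching tips under identical, gentle conditions. If you have a Synapt HDMS, try a 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap.

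Third, combine the CCS distributions of every charge state, weighted by intensity. Compare both the compact share and the absolute counts of your chosen compact ion, adduct peaks included.

Fourth, treat a change of buffer as a separate question, because ionic strength does not rank different formulations. Even dilute phosphate gives more extended ions than 20 mM ammonium acetate. Tris-HCl at 20 mM lowers mean CCS by about a further tenth, although it is not known whether that is compaction or simply lower charge.

Finally, if a conclusion will rest on the salt trend, run triplicates of 20 mM ammonium acetate, 100 mM, and 100 mM with 25 mM NaCl. Back any statement about solution size with diffusion NMR or small-angle X-ray scattering.

For your purpose, skip the phosphate and stay at 20 mM unless the saltier aliquot delivers more compact ions.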